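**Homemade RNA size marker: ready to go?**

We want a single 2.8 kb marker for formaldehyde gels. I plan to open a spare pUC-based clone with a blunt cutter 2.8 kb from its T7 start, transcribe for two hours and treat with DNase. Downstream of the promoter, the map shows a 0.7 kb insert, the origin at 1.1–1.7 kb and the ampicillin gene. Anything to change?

**Best answer**

People usually ask about spurious transcripts from 3′ overhangs, but your ends are blunt. I'm more interested in the DNA you include purely for its length. An enzyme responds to whatever sequence it travels through, and a map shows only the signals somebody has labelled.

Your filler is backbone, and a pUC origin can halt roughly half of the T7 polymerases entering it, probably through a terminator-like sequence. The fraction may vary with orientation and conditions, but you risk a second band between 1.1 and 1.7 kb, which users could mistake for degradation.

Keep the origin out of the transcribed region. This clone gives you 1.1 kb of usable length, so add at least 1.7 kb of insert and cut at 2.8 kb, ahead of the relocated origin. Since the new DNA could have stops of its own, run a small DNase-treated reaction on a denaturing gel before making the stock.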